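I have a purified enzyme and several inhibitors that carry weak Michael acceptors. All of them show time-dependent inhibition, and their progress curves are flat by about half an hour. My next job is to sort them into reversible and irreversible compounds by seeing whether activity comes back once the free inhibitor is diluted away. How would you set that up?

Preincubate each compound in excess with enzyme for both 1 and 12 hours, ageing a vehicle control alongside each. Flat curves cannot set this timing, because reversible binding can stop catalysis hours before a permanent bond forms. Dilute 100-fold into substrate and divide each final rate by its equally aged control's rate. Call a compound reversible over that period only if this fraction stays substantial and steady. A fall towards zero suggests slow irreversible inactivation. Twelve hours is a rough starting point, so check reagent stability and extend it if recovery is still declining.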